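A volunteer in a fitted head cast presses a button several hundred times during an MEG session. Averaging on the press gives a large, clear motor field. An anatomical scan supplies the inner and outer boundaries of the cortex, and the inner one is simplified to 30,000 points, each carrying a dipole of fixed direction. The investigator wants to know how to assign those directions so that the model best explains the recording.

With a still head and a strong signal, orientation errors above roughly 15° become detectable, which sets the scale for any useful correction.

The field arises mainly from currents along pyramidal dendrites, aligned with cortical columns. For one source, y = qLu + noise, where q is amplitude, L is the three-column lead field, and u is the unit current direction.

Suppose we assume direction n, at angle θ to u. Then u = n cos θ + t sin θ, with t a unit vector perpendicular to n. Adjusting amplitude absorbs the first term, so the mismatch scales with sin θ.

Restoring or patch-averaging full-resolution white normals moves n about 10°. Its sine, 0.17, falls short of the 0.26 corresponding to 15°, so expect no gain in evidence.

Columns, however, span both boundaries and need not meet either squarely. This suggests the link vector n = (p − w)/‖p − w‖, between corresponding white and pial vertices. It moves n about 25°, with sine 0.42, and generally improves fit.

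Therefore, preserve vertex pairs through decimation, compute links, rebuild the lead fields, and test for a free energy increase exceeding 3. These angles are provisional, and better fit does not prove true column direction.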